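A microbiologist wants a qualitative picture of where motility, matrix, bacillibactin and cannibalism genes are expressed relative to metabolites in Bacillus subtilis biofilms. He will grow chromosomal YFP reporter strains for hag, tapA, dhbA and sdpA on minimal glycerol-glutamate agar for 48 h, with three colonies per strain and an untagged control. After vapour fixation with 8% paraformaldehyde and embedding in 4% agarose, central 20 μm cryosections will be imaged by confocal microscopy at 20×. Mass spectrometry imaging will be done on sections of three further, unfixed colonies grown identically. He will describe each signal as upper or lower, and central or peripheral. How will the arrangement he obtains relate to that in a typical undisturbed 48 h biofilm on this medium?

Vapour fixation and agarose embedding hold the cells in place without first washing the colony, and a central section samples both its depth and its radius. The untagged control distinguishes YFP from autofluorescence.

Because the reporters and metabolites come from different colonies, the comparison depends on colonies sharing a layout. Variation would mislead him if whole expression zones swapped between top and bottom, or centre and edge. However, those zones are set largely by colony age, nutrients from below and oxygen from above, which are shared under identical growth conditions. Individual wrinkles and patches of expressing cells will differ, but on a finer scale than his categories. Three colonies per strain, and three for mass spectrometry, would also reveal an atypical section.

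His arrangement should therefore faithfully represent the broad organisation of a typical undisturbed 48 h biofilm on this medium. The hag, tapA, dhbA and sdpA reporters should show reproducible, partly overlapping distributions that he can compare with the metabolite maps as upper or lower and central or peripheral.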